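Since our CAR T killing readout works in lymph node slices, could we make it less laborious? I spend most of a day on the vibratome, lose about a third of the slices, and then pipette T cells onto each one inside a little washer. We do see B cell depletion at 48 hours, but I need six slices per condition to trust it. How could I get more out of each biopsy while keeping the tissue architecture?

I'd get more from each slice by measuring depletion against its own baseline, since uneven follicle content probably explains why you need six. Image B cell areas before and after with a label that doesn't compete with the CAR, checking against your current readout. If three slices suffice, you halve the cutting.

- To lose fewer slices, trim off fat, blot dry, and embed several pieces together in 4–5% low-melting agarose. Cut at 300–400 µm in ice-cold buffer.
- To load faster, replace the washers with a punched silicone sheet and use a repeating pipette.
- If imaging is impractical, give adjacent slices CAR or untransduced cells and compare ratios of B cells to resident T cells.

With a perfusion chamber, you could skip the vibratome and washers. Embed four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C to limit lymphocyte washout, and add CAR T cells to the circulating medium the next day. Few get in, but enough to deplete B cells within 48 hours. It may not save tissue, so pilot it beside your slices with untransduced controls.

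For biopsies that slice badly, pooled 1–2 mm fragments also preserve local architecture, though infiltration is less even.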